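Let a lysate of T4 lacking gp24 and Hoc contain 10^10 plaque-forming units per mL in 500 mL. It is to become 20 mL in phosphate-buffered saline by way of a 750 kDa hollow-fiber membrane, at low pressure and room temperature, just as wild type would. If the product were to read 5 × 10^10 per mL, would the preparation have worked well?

Infectious phage number equals titer C times volume V. If a fraction R survives and is collected, C₂V₂ = RC₁V₁, so R = C₂V₂/(C₁V₁). Your supposed fivefold rise means only 20% recovery.

Wild type cannot supply R, because this T4 double mutant loses more infectivity during such processing, although the mechanism remains uncertain. Measure R on small samples of both strains first. Include equally aged untouched and buffer-diluted portions to separate the effects of time and saline. Commit the 500 mL only under conditions that reproducibly recover enough mutant.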